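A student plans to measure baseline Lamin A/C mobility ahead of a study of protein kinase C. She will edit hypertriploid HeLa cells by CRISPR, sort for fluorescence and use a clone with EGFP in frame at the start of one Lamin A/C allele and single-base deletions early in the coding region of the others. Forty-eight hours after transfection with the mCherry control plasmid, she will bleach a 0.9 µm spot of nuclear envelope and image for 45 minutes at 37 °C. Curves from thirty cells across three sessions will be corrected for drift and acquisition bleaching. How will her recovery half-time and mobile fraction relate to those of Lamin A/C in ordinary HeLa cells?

Tagging the native gene avoids overexpression, but the result also depends on the other alleles. Hypertriploid HeLa cells probably carry three or four LMNA copies, and early single-base deletions shift the reading frame, normally abolishing both lamin A and lamin C. This clone therefore has only one working copy.

The first risk is reduced abundance. The insertion itself might alter expression modestly, but losing the other copies could leave roughly a quarter to a third of normal protein, unless expression compensates. A change that large could alter the meshwork and its exchange with the nucleoplasmic pool.

The second risk is that essentially every remaining molecule carries EGFP beside the head domain needed for head-to-tail assembly. A tag tolerated among mostly untagged partners may weaken filaments when every subunit bears it. Correcting for drift and bleaching addresses neither problem.

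The recording window also matters. Lamin A/C at the envelope normally exchanges over hours, so a 45-minute curve may not plateau, leaving both fitted parameters poorly constrained.

Her values will therefore describe a probably depleted, fully tagged A-type lamina and cannot be taken as those of ordinary HeLa cells. A shorter half-time and larger mobile fraction are the likelier biases, although their direction and size need testing. Before studying protein kinase C, she should immunoblot Lamin A/C against parental cells and compare recovery with a tagged clone whose other alleles remain intact, imaging longer or reporting recovery at 45 minutes if no plateau appears.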